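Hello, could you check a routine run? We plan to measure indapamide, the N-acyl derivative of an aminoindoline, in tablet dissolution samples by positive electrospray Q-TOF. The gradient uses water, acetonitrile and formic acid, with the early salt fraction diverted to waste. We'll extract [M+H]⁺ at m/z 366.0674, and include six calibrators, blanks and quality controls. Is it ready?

Buffer fouling the source is the familiar worry, and your diversion handles that. I paused over the aminoindoline, since delicate molecules can react during detection and vanish from their predicted mass. The free amine, impurity C, can lose two hydrogens, possibly in the source. It is best sought at 147.0917, with 149.1073 as weak support, and told from its aminoindole degradant by retention time.

However, that behaviour depends on the free amine's ease of oxidation. Your target is the intact drug, whose amino group is acylated, and it is known to measure normally as [M+H]⁺. Go ahead with 366.0674, keep the calibrators and controls as listed, and calculate the amount dissolved from your usual curve.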